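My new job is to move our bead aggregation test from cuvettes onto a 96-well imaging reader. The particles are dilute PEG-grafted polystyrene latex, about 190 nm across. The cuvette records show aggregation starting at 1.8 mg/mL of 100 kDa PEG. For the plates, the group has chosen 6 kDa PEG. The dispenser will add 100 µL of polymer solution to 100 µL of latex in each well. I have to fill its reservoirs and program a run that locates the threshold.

A quick plate spanning 0–30 mg/mL would probably show uniform wells, and I would wrongly report that 6 kDa PEG cannot aggregate this latex. Coil-size scaling makes that range look generous, but it greatly underestimates how much short polymer grafted particles need.

A better starting point is 40–50 times the long-chain threshold by mass, which is 72–90 mg/mL here. Moving to wells gives me no reason to expect less. Because the dispenser halves every concentration, I will load solutions of 0, 80, 120, 160, 200, 250 and 300 mg/mL. The wells will then contain 0, 40, 60, 80, 100, 125 and 150 mg/mL.

I should keep the final latex concentration equal to that in the cuvettes and hold the reader near 20 °C. I will image the well bottoms, expecting fast separation and settling without distinctive cluster shapes. A positive well should redisperse after dilution below threshold.

The multiplier rests on limited evidence from one particle type. This plate will check it, and the next will either narrow the interval or extend it upward.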